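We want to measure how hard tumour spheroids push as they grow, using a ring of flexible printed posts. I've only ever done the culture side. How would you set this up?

I'd grow the spheroids separately, drop one into each ring, and image the posts bending outwards over several days. Each post is a spring, so its calibrated stiffness turns movement into force.

Ask a facility with a two-photon printer for eight to twelve posts in a soft elastomer such as IP-PDMS, on silanised glass. For a 300 µm spheroid, start with posts 30 µm across and 300 µm tall around a 320 µm opening, plus reference posts out of reach. With a modulus near 15 MPa, a 1 µN push halfway up moves the tip about 5 µm. Forces vary between lines, so include 20 and 45 µm diameters in the pilot and pick whichever moves 5 to 20 µm. If you need many devices, casting PDMS from a printed master is cheaper.

Have the facility calibrate a few posts with a microforce probe in warm medium, since a 10% diameter error changes stiffness by about 40%. The spheroid pushes below the tip, so measure the contact height from a z-stack. Force is then tip stiffness times tip movement times 2H³/[a²(3H − a)], where H is post height and a is contact height. That factor is 3.2 at halfway, so it matters.

Wash the prints thoroughly, disinfect in 70% ethanol and soak in PBS for two days, keeping them wet so the posts don't stick together. Treat with 1% Pluronic F-127 for an hour and rinse, because attached cells pull the posts inwards. Seed 1,000 to 2,000 cells per low-attachment round-bottom well, and transfer after about three days with a wide-bore tip under a stereoscope.

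Photograph the empty rings for your zero, then image every hour or two for three to five days, tracking tips in Fiji against the references. Aim for ten spheroids per condition across three runs, with unconfined ones as growth controls. Load spares and change only half the medium at a time, since spheroids wash out easily until they're wedged.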